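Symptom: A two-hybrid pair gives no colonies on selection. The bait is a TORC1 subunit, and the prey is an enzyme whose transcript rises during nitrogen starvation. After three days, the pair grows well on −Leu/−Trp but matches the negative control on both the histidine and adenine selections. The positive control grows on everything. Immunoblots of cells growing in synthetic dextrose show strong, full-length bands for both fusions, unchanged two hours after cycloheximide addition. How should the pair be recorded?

Action: Record it as no interaction detected. Ordinary plates can conceal binding when their nutrients send a partner rapidly to the proteasome, and the remedy then is agar containing 75 µM MG-132, 0.003% SDS and 0.5% DMSO. Here, however, both fusions persist in fed cells after translation stops. Starvation regulates the enzyme's transcript, but the protein is stable, so a proteasome inhibitor has nothing to rescue. Keep the plates you have and score them normally. As with any two-hybrid negative, the proteins might still bind in another fusion orientation or assay.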